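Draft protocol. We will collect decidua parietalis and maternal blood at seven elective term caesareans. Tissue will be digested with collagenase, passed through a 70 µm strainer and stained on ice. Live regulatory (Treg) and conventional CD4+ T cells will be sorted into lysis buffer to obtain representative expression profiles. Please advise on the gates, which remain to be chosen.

Comments. The open step imposes a cutoff before anything else examines the candidates. Cutoffs drawn around familiar examples selectively remove the less familiar ones. In metabolite mass spectrometry, a default intensity filter can retain main ions while discarding the weak companions needed to identify them, so the output looks healthy despite the loss.

Here the default would be blood gating. It can lose the decidual Tregs that express CD127 and favour resting conventional cells, making shared activation genes look regulatory. Experience varies between laboratories, so please include the check below.

1. Sort decidual Tregs as CD25-high CD26-low, recording CD127 without gating on it.
2. Leave a gap, then take CD25-low/intermediate cells as conventional. Keep PD-1-high cells, which are probably effectors when FOXP3-negative.
3. In blood, sort CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.
4. Surface-stain identically digested aliquots from several donors, fix, and stain for FOXP3 and Helios. Compare the CD26 and CD127 gates, and set final boundaries using both purity and recovery.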